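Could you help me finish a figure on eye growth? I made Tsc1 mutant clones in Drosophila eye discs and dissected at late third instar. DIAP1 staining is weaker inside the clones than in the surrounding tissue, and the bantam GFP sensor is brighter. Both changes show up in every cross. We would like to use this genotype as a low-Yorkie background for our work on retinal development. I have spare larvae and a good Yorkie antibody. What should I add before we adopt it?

First find out whether Yorkie (Yki) transcriptional output has fallen. Losing Tsc1 hyperactivates TOR, which in wing discs lowers DIAP1 protein and bantam activity with no detectable loss of Yki activity. Both products oppose apoptosis, so a response promoting death could lower them together. The evidence is thin and the mechanism unknown, so test this in your eye discs.

1. Cross in fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 enhancer reporter. Compare clones with neighbors at the same distance from the furrow. Include Yki knockdown to show that each reporter can reveal a decrease there. This step matters most.
2. Compare DIAP1 protein with diap1 transcription. Less protein with steady reporters points to regulation that bypasses Yki.
3. Read Yki localization and S168 phosphorylation only alongside transcription, especially if you add a TOR-inhibited comparison. In the wing pouch, low TOR makes Yki more nuclear and less phosphorylated while binding and output fall. That nuclear accumulation has not been seen in the eye. Also, ex-lacZ can miss TOR inhibition at 25°C yet respond to stronger GAL4 induction at 29°C.
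4. If readouts conflict, measure Yki occupancy at diap1 and bantam by chromatin immunoprecipitation, using largely mutant discs. Include IgG, unrelated-locus and Yki-knockdown controls. Wing discs suggest a starting budget of 150–200 discs per genotype and only two- to threefold normal enrichment at diap1. For TOR-inhibited material, induce throughout grown discs 8–10 hours before dissection.
5. Stain for active caspase, since death can conceal extra growth. Restore DIAP1, bantam or both at levels that cause no overgrowth alone, and see whether the mutant tissue expands.

Adopt this as a low-Yki background only if the reporters fall, ideally with reduced occupancy and unchanged unrelated genes. For now, report lower DIAP1 and bantam activity, with a Yki-independent explanation favored.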